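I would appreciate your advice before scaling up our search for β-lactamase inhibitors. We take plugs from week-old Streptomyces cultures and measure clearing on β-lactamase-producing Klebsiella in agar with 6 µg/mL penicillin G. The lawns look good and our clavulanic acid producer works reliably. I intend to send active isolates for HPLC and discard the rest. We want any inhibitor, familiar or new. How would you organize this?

Keep the inactive isolates until you have challenged them with more penicillin. Your plates are fine for tracking plentiful clavulanic acid, but faint inhibition may go unseen, most likely because the remaining enzyme still shields the cells. Your reliable producer is too strong to expose that gap.

First, prepare three batches of seeded agar at 0, 6 and 60 µg/mL, using 0, 10 and 100 µL of 60 mg/mL penicillin G for each 100 mL. Since 60 has not been widely validated, pilot it with sterile plugs and, ideally, a weak producer. Reduce it if the lawn becomes patchy.

Next, run every isolate across all three. Advance those whose zones need penicillin, including any active at 60 alone. Flag those active at zero as antibiotic producers that might also contain an inhibitor.

Then extract candidates with methanol, since ethyl acetate can leave polar compounds behind. See whether they stop cell-free Klebsiella extract from hydrolyzing nitrocefin, relative to solvent alone.

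Finally, look for clavulanic acid by HPLC of imidazole-derivatized aqueous extracts. Retain confirmed hits that lack it, because other compounds can produce zones.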